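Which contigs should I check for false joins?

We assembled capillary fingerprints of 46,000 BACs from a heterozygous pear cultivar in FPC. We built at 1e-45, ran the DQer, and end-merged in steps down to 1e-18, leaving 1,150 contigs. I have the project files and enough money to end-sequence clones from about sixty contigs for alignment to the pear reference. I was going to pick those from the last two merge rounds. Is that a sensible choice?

Best answer: Auditing the loosest merges misses false joins made in the initial build. These share bands so strongly that they usually survive the DQer, which only retries stricter cutoffs, and their questionable (Q) clones survive too.

Rank contigs by Q clones divided by total clones, and start with those above roughly 20%, discounting tiny contigs with one Q. Split when at least two clones anchor to each of two chromosomes, even if the contig holds at 1e-60. Never split on Q fraction alone. Experience varies between labs, so also test random low-Q contigs and late merges, and compare confirmation rates.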